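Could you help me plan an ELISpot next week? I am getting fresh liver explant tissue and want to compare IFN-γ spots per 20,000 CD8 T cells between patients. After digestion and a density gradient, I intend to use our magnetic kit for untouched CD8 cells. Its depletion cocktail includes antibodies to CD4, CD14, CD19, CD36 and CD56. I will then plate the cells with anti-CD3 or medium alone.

Your cocktail contains anti-CD14, which could remove some of your best secretors. Liver CD8 cells can carry apparently myeloid-derived CD14, sometimes approaching half the population, so spot counts could fall unevenly between patients. Anti-CD36 targets those cells too, and anti-CD56 removes further T cells.

Instead, sort live, strictly single CD3-positive, CD8-positive lymphocytes, recording CD14 separately without excluding it. Not every lab finds many such cells, so stain each fresh digest, with Fc block and a fluorescence-minus-one control. The CD14-positive share of CD8 cells shows what CD14 depletion would put at risk.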